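A hasty reader, told that the secreted protein GDF15 has had its cleavage site mutated, would credit all its effects to the uncut precursor. Yet one intestinal cell line still releases a product of mature size, possibly by cutting at a second site. That product could be doing the work.

Pharmacologists face a similar trap with an adrenaline receptor carrying a mutation described as uncoupling it from signalling. When overexpressed, it still produces a sizeable calcium signal, probably because cells amplify the output of the few receptors that reach the surface. In each case, a small alteration leaves something behind, and the experiment is sensitive to it.

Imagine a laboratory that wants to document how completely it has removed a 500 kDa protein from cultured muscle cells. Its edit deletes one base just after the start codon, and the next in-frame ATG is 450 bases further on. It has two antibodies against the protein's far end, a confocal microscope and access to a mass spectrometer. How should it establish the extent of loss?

Here too the change is tiny, and nearly the whole gene survives. A later start could offer a way around it, as a second site may for GDF15, while antibodies supply the sensitivity. Dismissing faint staining would then overstate the loss. A blot could confuse matters further, since skipping 150 codons removes only about 17 kDa, and the product could look full length.

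Such edits can leave up to roughly 10% of normal protein, probably by downstream initiation, although the evidence comes from a single large protein. Out-of-frame ATGs along the way are no guarantee, and neither is an empty peptide list from discovery mass spectrometry. The laboratory should delete the gene in a separate line, verify the locus and the absence of its RNA, and stain that line beside edited and normal cells. Signal above the deletion's level indicates surviving protein. Only a match across replicates justifies calling it background.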